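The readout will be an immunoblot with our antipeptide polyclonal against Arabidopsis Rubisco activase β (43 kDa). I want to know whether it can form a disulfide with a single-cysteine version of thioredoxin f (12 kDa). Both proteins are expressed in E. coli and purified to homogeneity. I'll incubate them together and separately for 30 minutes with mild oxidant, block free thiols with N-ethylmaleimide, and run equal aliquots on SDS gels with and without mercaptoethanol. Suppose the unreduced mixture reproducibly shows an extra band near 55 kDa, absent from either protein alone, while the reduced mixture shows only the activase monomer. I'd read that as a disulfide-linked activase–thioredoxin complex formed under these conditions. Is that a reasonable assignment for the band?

The assignment rests on a blot that sees only one partner, so the main question is whether activase could produce this band without thioredoxin being attached. An activase dimer would run near 86 kDa, well away from 55 kDa. An internal disulfide could alter the monomer's mobility, but such bonds usually compact the chain and speed migration, and oxidised activase alone does not give the band. Thioredoxin might conceivably catalyse formation of an unusual conformer, but that would have to mimic a 12 kDa addition, whereas a single-cysteine thioredoxin lacks the resolving cysteine and is expected to remain trapped on its partner.

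Antibody cross-reaction is the next possibility. A thioredoxin dimer would be only about 24 kDa, and the thioredoxin-only lane tests for any larger reactive species. A bacterial partner of the right size is implausible with both proteins purified to homogeneity.

The linkage also needs to be a disulfide formed during the incubation. A noncovalent complex should dissociate in SDS, and a nonreducible crosslink would survive mercaptoethanol. N-ethylmaleimide blocks the free thiols that could otherwise form or exchange bonds during denaturation.

Detection might differ between the lanes, since attachment or oxidation could partly mask the peptide epitope. That would distort an estimate of yield, but it would not create a new band, and no yield is being claimed. Likewise, the absence of a 12 kDa band after reduction is exactly what an activase antibody should show. Activase β lacks the regulatory C-terminal cysteines of the α isoform, but the claim requires only an accessible cysteine and makes no assertion about physiological regulation.

A band that contains activase, requires thioredoxin, matches their summed mass and disappears on reduction is reasonably assigned to a disulfide-linked activase–thioredoxin complex formed under these conditions. The experiment should proceed as designed.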